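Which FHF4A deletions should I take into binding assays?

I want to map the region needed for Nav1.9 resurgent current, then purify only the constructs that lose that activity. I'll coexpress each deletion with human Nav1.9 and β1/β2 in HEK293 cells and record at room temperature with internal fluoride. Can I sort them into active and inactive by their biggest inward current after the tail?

That could make an inactive deletion look active, because Nav1.9 produces a slow, sustained current even with no FHF. What FHF4A adds is a brief early hump. Find it by overlaying normalized full-length and no-FHF traces. Score each construct from 4 ms until before the slow current rises, dividing by its peak transient at −30 mV. You may miss the hump's summit, but the timing is workable. Log current after 990 ms separately, without subtracting it, or you'll undercount real activity. Choose your deletions by loss of the early hump.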